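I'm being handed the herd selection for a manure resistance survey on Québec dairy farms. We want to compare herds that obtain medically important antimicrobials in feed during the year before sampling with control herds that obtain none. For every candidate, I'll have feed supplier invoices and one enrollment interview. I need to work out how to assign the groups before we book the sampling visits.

A herd can obtain medicated premix without generating any mill invoice, because veterinarians sell it directly. A single interview can miss that herd too, for reasons nobody has established. Two negatives therefore don't guarantee a control, and buyers hidden among my controls could distort the resistance comparison.

Before assigning anyone, I need premix sales and prescriptions from each candidate's practices, especially for the apparent controls. I'll specify that handwritten prescriptions and unexpired older ones count.

Looking only at medically important drugs, I'll follow each prescription to a delivery, a clinic sale or no purchase, then check the deliveries in reverse. Any purchase or reported use puts the herd in the obtaining group, with or without a valid prescription. Unfilled prescriptions get their own list. I won't call the group "treated," because buying doesn't establish feeding.

Where veterinary records are missing, I'll report the number of obtaining herds as a minimum and mark the apparent negatives as unverified. I'll choose controls from herds that pass the full check.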